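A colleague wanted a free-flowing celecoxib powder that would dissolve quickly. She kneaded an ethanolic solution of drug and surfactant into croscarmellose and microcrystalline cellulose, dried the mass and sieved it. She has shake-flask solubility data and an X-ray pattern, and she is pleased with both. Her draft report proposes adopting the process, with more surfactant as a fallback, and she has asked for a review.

Approval should wait, because high solubility and low crystallinity can accompany slow release. Drying with the cellulose may help or hinder. Where it hinders, early release can roughly halve, and extra surfactant may not restore it. Remake the same composition by kneading the solution into croscarmellose alone, drying, and only then blending in the cellulose. Compare its ten-minute dissolution with both the original batch and a dry blend, keeping granule sieve fractions equal. Experience differs among labs, so let that comparison decide the process for celecoxib.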